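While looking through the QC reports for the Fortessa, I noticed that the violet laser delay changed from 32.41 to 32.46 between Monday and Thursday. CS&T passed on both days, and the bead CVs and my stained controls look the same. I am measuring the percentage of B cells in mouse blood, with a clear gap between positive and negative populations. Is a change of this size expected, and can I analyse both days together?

Yes, a shift of 0.05 is normal, and you can analyse both days together. CS&T recalculates the laser delay at each performance check, and small changes in sheath pressure or temperature move it slightly.

A delay that was really wrong would give dimmer, broader signals in the violet channels. Your passing QC, unchanged bead CVs and matching controls show that hasn't happened, and a well-separated B cell percentage is very tolerant of small intensity changes anyway.

Use the same gating strategy for both days, with the usual glance to see that the gate sits in the gap. There's no need to correct or rerun anything.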